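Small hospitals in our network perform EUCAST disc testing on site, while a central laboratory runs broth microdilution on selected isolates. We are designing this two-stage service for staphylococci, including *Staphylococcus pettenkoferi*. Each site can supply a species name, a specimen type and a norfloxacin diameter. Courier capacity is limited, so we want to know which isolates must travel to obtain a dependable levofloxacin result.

A second stage can correct only the errors that reach it, so derive the referral rule from where resistant isolates fall.

Drug concentration declines with distance from a disc, and growth begins where the organism can tolerate it. Ordinary *S. pettenkoferi* is inhibited across about 36 mm. Target mutations let it grow closer, but levofloxacin-resistant isolates may still leave 22–25 mm clear. Referring only zones under the genus cutoff of 17 mm would leave these undetected.

Three ranges follow for this species:

- Below 17 mm, refer if levofloxacin is needed, since resistance may involve only norfloxacin.
- **From 17 to roughly 30 mm, withhold the result and refer for a levofloxacin MIC.** Values above 1 mg/L are resistant under EUCAST version 15 and, once confirmed, supersede the screen.
- At larger diameters, infer "susceptible, increased exposure", but consider referral for bloodstream or bone infection.

The upper boundary is provisional because data are scarce. Initially, collect MICs across all three ranges, one isolate per patient, and move it to where the main cluster of zones begins.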